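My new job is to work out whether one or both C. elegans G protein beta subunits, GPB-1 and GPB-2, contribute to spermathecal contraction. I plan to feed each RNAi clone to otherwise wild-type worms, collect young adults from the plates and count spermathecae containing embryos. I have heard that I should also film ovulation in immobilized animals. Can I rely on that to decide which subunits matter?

Without movies I would get half the answer. The count catches gpb-1, but gpb-2 knockdown looks normal in worms that have been crawling. Once immobilized, those animals fail roughly every second transit, while controls get their embryos through.

So for gpb-2 in this background, I can rely on filming. I would be less confident of it elsewhere. In gsa-1 gain-of-function worms, which already trap some embryos, the same RNAi adds no detectable trapping on film. Nor will a movie tell me why the assays disagree. Body movement might rescue a weak spermatheca, or the mount might overtax it, so my claim has to name the condition.

I'll split age-matched worms from each plate between the assays, with empty vector and plc-1 RNAi anchoring the counts. For movies, I'll use 5% agarose pads with 0.05 µm polystyrene beads and record one of the first three ovulations at one frame per second, until exit or for up to 30 minutes. I'll film both knockdowns against identically mounted controls, report both assays, and call any defect seen only on film a defect under immobilization.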